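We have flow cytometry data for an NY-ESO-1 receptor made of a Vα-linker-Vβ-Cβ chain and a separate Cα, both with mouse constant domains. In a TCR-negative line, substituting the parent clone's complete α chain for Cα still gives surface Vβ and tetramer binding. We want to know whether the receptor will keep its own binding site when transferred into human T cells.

Start with what produces a tetramer signal. The single chain can borrow the α chain's constant domain while keeping its own Vα, or the incoming Vα can replace its own. Both assemblies bind, so the observed signal is borrowing plus replacement.

To remove the first term, introduce a CDR3α point mutation, verifying that with Cα it preserves expression and abolishes binding. Now only replacement by intact parental α restores binding:

Replacement signal = binding of mutant with parental α − binding of mutant with Cα.

Next consider what sets its size. Pairing requires free α and free single chain. Your experiment maximizes both, whereas in engineered T cells β captures α and Cα occupies the single chain. Competition can shrink mispairing severalfold. Therefore repeat with a nonparental β from another Vβ family, with Cα, and with both. Base rejection on what survives, and check that the unmutated receptor still binds strongly, also against unrelated human α chains.

Few constructs have been assessed this way, so compare against replicate scatter and repeat the subtraction in primary T cells.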